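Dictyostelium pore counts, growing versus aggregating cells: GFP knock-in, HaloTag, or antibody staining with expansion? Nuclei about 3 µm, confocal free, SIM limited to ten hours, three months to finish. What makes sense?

I'd make a GFP knock-in, then stain for GFP and count by expansion on the free confocal, saving SIM for validation. Ordinary confocal won't reliably separate pores on a 3 µm nucleus, whereas fourfold expansion gives roughly 60 to 70 nm lateral resolution. The tag also spares you from relying on mammalian antibodies recognising Dictyostelium proteins.

1. In weeks 1 to 5, tag two scaffold nucleoporins separately at their own loci, in case one fails. Confirm integration, rim fluorescence and normal development. Practise expansion on the parent strain while you wait.
2. In weeks 6 to 9, collect three independent pairs of samples from one tagged strain. Harvest growing cells at 1 to 3 million per ml, and develop some on phosphate-buffered agar at 22°C until they stream, usually at 6 to 8 hours. Dissociate the streams and let both samples attach briefly before fixing identically.
3. Image about 30 whole nuclei per condition per experiment with a water immersion objective. Measure each gel's expansion, check it against nuclear diameter, and mount on polylysine to stop drift.
4. Spend two SIM hours on a pilot and six comparing unexpanded cells from both stages, leaving two spare.
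5. Use the final weeks for blind 3D counting and repeats. Report pores per nucleus and per unit area, since nuclear size may change with starvation. Different markers may give different counts, so if you switch, measure both stages again and compare the aggregating to growing ratio from each experiment.

If you already have an antibody that gives clean pore staining in Dictyostelium, skip the knock-in and start expansion now. That's also your fallback if there's no good clone by week 5, so request one early. If expansion isn't working by week 6, put all ten SIM hours into fixed GFP cells, which should cover a modest comparison. HaloTag is better mainly when GFP proves too dim for SIM or you have access to STED, but dye labelling takes extra optimisation.

For SIM, grow the cells in low-fluorescence medium beforehand, because HL5 fills their endosomes with autofluorescence.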